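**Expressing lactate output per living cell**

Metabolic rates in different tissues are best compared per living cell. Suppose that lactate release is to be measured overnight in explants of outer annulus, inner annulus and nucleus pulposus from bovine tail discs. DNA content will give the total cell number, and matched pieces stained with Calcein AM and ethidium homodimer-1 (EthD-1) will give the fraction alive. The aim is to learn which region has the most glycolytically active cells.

The calculation depends on treating the viability pieces with collagenase before staining. Applied directly, Calcein AM misses most living cells in bovine outer annulus, while EthD-1 still labels damaged ones. Unstained cells drop out of the count, so healthy tissue reads a few percent viable, compared with about 90% after pretreatment. Because the living fraction is in the denominator, this error inflates outer annulus lactate output per cell many times over. Nucleus pulposus stains well directly, so the error does not cancel between regions.

The procedure is as follows.

1. Prepare killed controls for each region ahead of time. Snap-freeze the tissue in liquid nitrogen and thaw it at 37°C twice, then hold it in 15 mL PBS at 56°C for 24 hours. Freeze-thawing at −20°C leaves variable calcein signal.
2. On the day of staining, obtain fresh live controls for each region. Only these reveal missed living cells, since killed tissue should lack green anyway.
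3. Remove any bone and cut samples and controls into 3–5 mm pieces.
4. Incubate them for 1 hour at 37°C in serum-free high-glucose DMEM containing 1 mg/mL Collagenase P.
5. Stain for 1 hour at 37°C in darkness, in 1 mL serum-free medium containing 6.3 µM Calcein AM and 0.8 µM EthD-1.
6. Wash twice in PBS and image immediately by confocal microscopy. Choose the settings using both controls and hold them constant.
7. Count at least three images per piece, and calculate percent viability as 100 × green/(green + red).

For each region, multiply total cell number by the living fraction from the collagenase-treated pieces. Divide hourly lactate release by that product, and rank the regions on the resulting rates.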